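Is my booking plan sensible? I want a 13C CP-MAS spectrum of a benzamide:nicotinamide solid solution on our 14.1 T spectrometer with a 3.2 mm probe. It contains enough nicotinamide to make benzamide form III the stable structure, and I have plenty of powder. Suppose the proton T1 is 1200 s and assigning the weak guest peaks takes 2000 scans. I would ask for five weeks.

Before booking, try dry ball-milling spare powder with 1.6 mol% anhydrous CuCl2 for 30 minutes at 30 Hz. In this solid, that can bring T1 down to about a second without detectably changing the polymorph, turning weeks into roughly an hour. Evidence is thin, and milling itself may do much of the work, so mill a copper-free portion too. Compare both with untreated powder by diffraction, and measure T1 and linewidths at your field. Use a portion that relaxes quickly with structure and resolution intact, preferably the copper-free one, recycling at 1.3 times T1.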